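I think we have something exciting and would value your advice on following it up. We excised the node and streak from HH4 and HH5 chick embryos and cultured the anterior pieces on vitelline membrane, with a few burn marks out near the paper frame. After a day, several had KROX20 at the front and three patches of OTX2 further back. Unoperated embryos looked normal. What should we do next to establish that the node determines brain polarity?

A quick write-up would credit the node with a reversal that tissue movement can produce. Your operation leaves a slot, and those distant burns allow spreading. The neural halves then fold on their own, meet head-on and protrude backwards, turning the brain inside out. Patchy OTX2 behind KROX20 fits this well. Unoperated embryos have no slot, so they cannot exclude it.

Repeat the experiment with the midline closed. Remove yolk and saline, and slide the sides into contact using an eyelash knife. Then encircle the whole explant with small membrane burns near its edge, using a soldering iron at about 250°C. Make sure the sides still touch, record which end is anterior and incubate for about 24 hours.

Include tightly confined intact embryos and stage-matched explants that keep the node. Stain everything for CHORDIN too, and score positive explants separately.

I expect healed midlines with OTX2 in front. Inversion rates and burn distances have not been quantified, so pilot the spacing and film some cultures, including your original setup, to see how any reversal arises.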